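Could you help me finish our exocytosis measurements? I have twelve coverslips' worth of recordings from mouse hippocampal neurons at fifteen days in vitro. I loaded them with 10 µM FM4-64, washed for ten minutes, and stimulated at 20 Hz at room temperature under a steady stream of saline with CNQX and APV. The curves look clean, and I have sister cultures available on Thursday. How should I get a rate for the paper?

Use Thursday's cultures to remeasure, because your present curves may run slow. Even in a steady stream, vesicles can be recaptured before shedding their FM4-64.

Add about 1 mM of the β-cyclodextrin scavenger Advasep-7 or Captisol at the wash, and leave it flowing through every train. Not every lab sees the same benefit, so run three conditions: your original protocol, FM4-64 with scavenger, and the quicker-dissociating FM2-10 with scavenger. If the last two agree, report the rate with scavenger. If FM2-10 is faster, improve dye removal and test again.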